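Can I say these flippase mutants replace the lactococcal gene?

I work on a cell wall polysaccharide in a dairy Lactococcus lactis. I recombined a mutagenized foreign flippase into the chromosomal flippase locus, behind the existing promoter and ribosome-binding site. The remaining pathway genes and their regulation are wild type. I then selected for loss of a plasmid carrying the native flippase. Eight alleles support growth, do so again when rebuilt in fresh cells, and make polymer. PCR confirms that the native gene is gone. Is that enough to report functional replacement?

Yes, report all eight as supporting growth and polymer synthesis in place of the native flippase.

The time to hesitate is when a selection drives the pathway's initiating enzyme from an inducible promoter. That can make survival easier, even where the strain's polymer yield looks close to normal, and many hits may then fail once native control is restored. Such hits need a second test in another background.

Your initiating enzyme was under its normal regulation throughout, and each variant was selected as a chromosomal copy using the native expression signals. They have therefore already met the demand you care about. There is no reason to build another test strain or to discount your total. Rebuilding the alleles addresses chance suppressors, the polymer assay excludes escape by pathway shutdown, and the PCR excludes help from a leftover native gene.

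Finish with the usual characterization: growth rate, cell shape and polymer per cell mass beside wild type. Those will tell readers how well each replacement works under your growth conditions.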